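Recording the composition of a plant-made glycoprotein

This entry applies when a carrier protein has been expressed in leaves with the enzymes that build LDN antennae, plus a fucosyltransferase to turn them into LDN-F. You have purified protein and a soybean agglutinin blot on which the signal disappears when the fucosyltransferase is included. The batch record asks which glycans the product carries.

1. Do not record lost binding as conversion. The lectin misses both masked and absent GalNAc.
2. Blot with anti-LDN-F beside a control without added fucosyltransferase. Faint staining suggests side products.
3. Take mass spectra of PNGase A-released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. LDN-F and fucosylated terminal GlcNAc both survive, but the latter is 203 Da lighter.
4. Report each as a fraction of total digested glycan intensity, because enzymes differ. Hybrid FucT9a gives substantial fucosylated GlcNAc, whereas schistosome FucTD and FucTE give mostly LDN-F. The evidence is narrow, so measure each new system.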